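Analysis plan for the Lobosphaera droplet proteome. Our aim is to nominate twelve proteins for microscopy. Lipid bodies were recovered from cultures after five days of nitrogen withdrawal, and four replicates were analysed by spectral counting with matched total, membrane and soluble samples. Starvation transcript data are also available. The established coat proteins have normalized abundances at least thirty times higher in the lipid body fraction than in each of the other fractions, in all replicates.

We will select by enrichment. Abundance needs to qualify candidates by itself when a crude preparation leaves genuine coat proteins no more concentrated than in the controls. Our established coat proteins are at least thirtyfold enriched throughout, so that concern does not apply.

For each reproducibly detected protein, we will divide its length-normalized share of the lipid body sample by its share of each control, flagging absences. Using the coat proteins as benchmarks, we will nominate twelve well-detected proteins enriched against all three controls. Colocalization with a neutral lipid dye will decide each assignment.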